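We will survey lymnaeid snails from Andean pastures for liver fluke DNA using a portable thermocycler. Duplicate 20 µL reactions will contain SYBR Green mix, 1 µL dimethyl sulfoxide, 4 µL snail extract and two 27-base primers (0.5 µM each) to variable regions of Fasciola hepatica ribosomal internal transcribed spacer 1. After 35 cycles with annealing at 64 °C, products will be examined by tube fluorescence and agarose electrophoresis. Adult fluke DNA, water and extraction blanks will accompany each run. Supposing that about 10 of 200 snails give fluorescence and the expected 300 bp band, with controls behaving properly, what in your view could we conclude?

Pasture lymnaeids can carry other trematodes, including paramphistomes and echinostomes, so cross-amplification deserves consideration. To explain these positives, however, another worm would have to match both 27-base primers well enough to extend at 64 °C and also yield a product of about 300 bp. That is plausible for conserved ribosomal genes but unlikely for variable spacer regions, which differ greatly between families. A microlitre of dimethyl sulfoxide, 5% of the reaction, makes annealing more stringent still. The close relative most likely to cross-react, Fasciola gigantica, is not established in the Andes.

SYBR Green also fluoresces with primer dimers and snail DNA, but neither readily explains a discrete band of the expected size in only a few snails. Clean blanks argue against contamination. Inhibitors in snail extracts could hide some infections, which the adult fluke control would not reveal, although the high copy number of ribosomal DNA favours detection and inhibition would not undermine the positives.

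The reasonable conclusion is that about 5% of the sampled snails contain F. hepatica DNA, with a 95% interval of roughly 2.5 to 9%, indicating that the parasite is circulating on these pastures. This measures DNA carriage, including early or aborted infections, so the proportion shedding cercariae may be lower. Sequencing a few bands would provide straightforward confirmation.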